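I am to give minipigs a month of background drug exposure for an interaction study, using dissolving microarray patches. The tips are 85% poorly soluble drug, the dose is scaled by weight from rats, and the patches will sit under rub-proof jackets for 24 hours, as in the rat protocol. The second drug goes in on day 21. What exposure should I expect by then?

The usual fear is that pigs scrape patches off, but the jackets take care of that. I am less comfortable with a stopping time inherited from a different system. Stop a slow process on a fast one's schedule, and it seems unable to finish. The enzyme ACF, when scarce, appears to park certain defective protein spools midway along DNA, yet given days it slides them onward.

My slow process is tips hydrating and leaving their backing, which can take days in living minipig skin, possibly for lack of water. Whatever is still attached comes off with the patch. I should expect almost no depot, perhaps under 1% delivered, and could end up reporting no interaction with a drug that wasn't there.

So I must set wear time in live minipigs first. I'll pilot 24, 48 and 72 hours, inspect and assay the used patches, and sample plasma around removal, daily for a week and then weekly. I'll take the shortest tolerated wear at which tips are gone, residue levels off and exposure persists. Even 48 hours may not carry me to day 21, so that date waits on the pilot.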